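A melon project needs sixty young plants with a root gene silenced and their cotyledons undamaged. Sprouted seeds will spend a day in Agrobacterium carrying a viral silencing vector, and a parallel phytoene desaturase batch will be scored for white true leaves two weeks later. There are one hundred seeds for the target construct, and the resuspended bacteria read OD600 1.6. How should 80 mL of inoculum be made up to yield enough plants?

Usable plants equal seeds treated, times the fraction surviving, times the fraction of survivors silenced. If extra bacteria only improved delivery, the leaf-infiltration density of 1.0 would be sensible. Over many hours of contact, however, silencing tends to rise with density and then fall, possibly through stress or defence responses. At 1.0, the yield can be severalfold below its peak.

Aim therefore for 0.4. The stock needed is 80 × 0.4 / 1.6 = 20 mL, with 60 mL of buffer. Simply soak and sow. Since your cultivar's peak is unknown, check it by counting usable plants in small batches spanning 0.2 to 1.0.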